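A population geneticist would naturally assume that a model which passes its fit test gives a usable date. But the standard model of range expansion permits only one expansion peak among DNA differences. Given two, it follows the larger and may still pass, so sites with a shared history receive very different dates.

A crystallographer who adds only zinc to an enzyme naturally models zinc. Yet manganese, probably from the bacteria that made the protein, can remain in place. It has slightly fewer electrons, so refinement can absorb the difference as a more mobile or partly filled zinc site, and the map can look fine.

In both cases, something was decided in advance, and an adjustable number bent to accommodate it. Good agreement concealed the bending. Now consider a contrast agent.

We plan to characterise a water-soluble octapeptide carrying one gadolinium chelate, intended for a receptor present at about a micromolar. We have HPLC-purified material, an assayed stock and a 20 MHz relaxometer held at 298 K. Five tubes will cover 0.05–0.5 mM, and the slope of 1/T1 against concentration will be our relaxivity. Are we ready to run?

Our advance decision, like one expansion or one element, is that there is one relaxivity. The slope is what can bend. The analogies cannot tell you which way, but peptide chemistry can. Even a short hydrophilic conjugate can double its r1 between about 0.02 and 2 mM. Self-association is the probable explanation, though direct evidence is thin. Our narrow series could look straight while its strongest tubes lift the slope, promising more than the dilute probe delivers.

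So we are not ready. Extend the series to eight concentrations from 0.02 to 2.5 mM, replicating the blank and the weakest tubes. Subtract the buffer's rate from each rate, divide by that tube's concentration, and plot against log concentration. If the plot is flat, quote one slope. If it climbs, report the curve and use its dilute plateau.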